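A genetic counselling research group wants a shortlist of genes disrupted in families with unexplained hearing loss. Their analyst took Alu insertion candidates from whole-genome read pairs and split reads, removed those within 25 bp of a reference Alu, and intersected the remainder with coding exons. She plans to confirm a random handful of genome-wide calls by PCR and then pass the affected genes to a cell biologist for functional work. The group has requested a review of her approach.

Reads can match an Alu consensus without coming from a new insertion. Some come from genes and pseudogenes of 7SL RNA, from which Alu evolved. Others belong to normal pairs that reach into a reference Alu and look discordant because their fragments are unusually long or short. A 25 bp Alu pad ignores the first source and is too narrow for the second. Because real coding insertions are very rare, even a few such errors could dominate this shortlist.

She should rebuild it as follows.

1. Extract the RepeatMasker entries named 7SLRNA, which fall under srpRNA instead of SINE/Alu. Reject every candidate inside them or within 200 bp on either side, whatever its support.
2. Measure each library's fragment lengths. Extend all reference Alus on both sides by one fragment length, starting with an upper percentile, and reject calls there that rest on pairs alone.
3. Require two or more supporting fragments on each side of a read-pair call.
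4. Let calls with uniquely anchored split reads bypass the wide Alu mask. Their evidence is independent of fragment length, and that mask hides much of the genome. This exemption rests on long reads, so if hers are short, she should validate calls beside reference Alus and retain a narrow mask if artifacts persist.
5. Leave unrelated repeats unmasked.
6. Check both widths, since neither is established as optimal. For each evidence type, plot candidate density against distance to the nearest Alu and 7SL entry. Pad until the excess vanishes, counting known true insertions lost.
7. Estimate false discovery by PCR on random calls from each method, and sensitivity from the fraction of the other method's validated calls recovered.

Finally, she should repeat the exon intersection and test those candidates separately by PCR. A reassuring random sample can miss a rare artifact class that would send the cell biologist after the wrong gene.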